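A materials chemist would naturally assume that peptides which must line up to polymerise will react best when firmly assembled. Yet a runny, neutral solution can polymerise better under light than an acidified gel, probably because the reaction requires one particular packing.

A yeast geneticist might likewise choose two highly active guides to nick either end of a gene array and multiply its repeats. Weakening one guide can give more copies, possibly because coincident breaks obstruct repair. In both, the strongest conditions are not the most productive.

Exercise.

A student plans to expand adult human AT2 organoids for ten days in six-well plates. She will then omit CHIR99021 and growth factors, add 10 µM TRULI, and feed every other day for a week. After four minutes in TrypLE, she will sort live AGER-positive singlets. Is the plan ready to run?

Solution. She stacks two treatments to maximise an intermediate sign of success, and such stacking can undermine the final product. Bright staining is her stiff gel, and withdrawal her second powerful guide. The mechanism here is unknown, but the combination can give small, vacuolated organoids that resist clean separation. She risks a nearly empty collection tube despite excellent induction.

Two changes are needed, both known from these cultures rather than from analogy. First, add TRULI to complete expansion medium, since AGER induction does not depend on withdrawal. The culture will be mixed, and its AT1-like cells largely transitional. Second, allow up to thirty minutes of digestion at 37°C, pipetting and inspecting every four. She should rehearse on spare domes, choosing dose and time by live AGER-positive singlets recovered per dome.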